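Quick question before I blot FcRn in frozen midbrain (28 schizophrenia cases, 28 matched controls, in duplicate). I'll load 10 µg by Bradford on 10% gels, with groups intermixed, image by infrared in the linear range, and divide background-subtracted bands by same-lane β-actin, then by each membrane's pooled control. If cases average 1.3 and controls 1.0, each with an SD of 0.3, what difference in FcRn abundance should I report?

The ratio is 1.3/1.0, so that's 30% higher in cases. Averaging the duplicates leaves 28 values per group, and the standard error of the difference is 0.3 × √(2/28), or about 0.08. That gives t of about 3.7 on 54 degrees of freedom and a 95% interval of roughly 0.14 to 0.46.

What you're measuring is FcRn over actin, so could the denominator be doing the work? To create the whole effect, actin would have to be about 23% lower per microgram of protein in cases. That's a large shift for an abundant structural protein present in every cell type, in matched tissue from a disorder without gross midbrain cell loss. You're also loading equal protein by Bradford and imaging in the linear range, so a drop that size would be apparent in the actin intensities you already collect. A more plausible difference of a few percent would only nudge the estimate, with 5% less actin still leaving FcRn about 24% higher. Intermixing the groups and scaling to the pool takes care of differences between membranes, so I'd take the result at face value.

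Report that FcRn, normalised to β-actin, is about 30% higher in schizophrenia midbrain (1.3 ± 0.3 versus 1.0 ± 0.3, mean ± SD, n = 28 each). The difference is 0.30, with a 95% confidence interval of 0.14 to 0.46 and p < 0.001 by unpaired t-test.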